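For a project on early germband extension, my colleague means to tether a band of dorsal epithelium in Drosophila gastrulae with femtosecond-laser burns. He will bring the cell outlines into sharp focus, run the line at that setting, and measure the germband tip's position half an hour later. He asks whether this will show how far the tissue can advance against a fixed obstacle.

Burning at one roughly apical plane and reading an endpoint assumes that the obstacle stays put. During fly mesoderm invagination, anchors 2–5 μm below the surface resist and then detach, while those at the epithelium–vitelline membrane interface can hold throughout. This rests on bench practice, without paired trials. Holding into later germband extension is untested, so he needs a movie. He should burn at the interface, refocus around the curve, image every 15–20 s for the full half hour, and count only advance made before any detachment or tearing as restrained.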